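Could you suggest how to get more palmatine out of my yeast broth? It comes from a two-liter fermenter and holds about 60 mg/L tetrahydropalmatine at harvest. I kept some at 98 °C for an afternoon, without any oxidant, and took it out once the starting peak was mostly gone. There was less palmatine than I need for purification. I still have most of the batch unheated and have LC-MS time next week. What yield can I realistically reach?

Try much longer heating first. The starting peak disappears well before palmatine finishes forming, probably because partly oxidized intermediates convert slowly. Going from four hours to 36 can give you around fourfold more product, so much of your shortfall may be recoverable.

On Monday, measure tetrahydropalmatine and palmatine in the untouched broth. Your highest palmatine standard should cover 0.99 times the substrate concentration in mg/L, plus the palmatine already there. Fill replicate vials to the same level, leaving air above the liquid, then cap them and heat at 98 °C. Pull sets at 4, 12, 24, 36 and 48 hours.

You are finished when palmatine gains no more than replicate error between widely spaced samples. One extra hour could easily hide a slow climb. Write off missing material only once product has flattened or fallen.

For your yield, subtract starting palmatine from final palmatine and divide by starting substrate, all in molar units. I can't promise a figure. Small cultures can approach 80%, but fermenter broth may give nearer a third, and whether still longer heating closes that gap is unknown.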